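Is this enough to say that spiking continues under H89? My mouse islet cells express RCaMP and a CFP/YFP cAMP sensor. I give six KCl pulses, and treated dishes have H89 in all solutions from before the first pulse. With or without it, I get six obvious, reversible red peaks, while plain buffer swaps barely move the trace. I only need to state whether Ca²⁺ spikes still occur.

Yes, go ahead with your RCaMP data. Trouble arises when a drug leaves the red trace flat or ambiguous, because small spikes can fall below that indicator's useful range. You would then need something more sensitive, such as YC-Nano50, in parallel cells. Your six clear peaks under H89 show that this hasn't happened, so those extra dishes are unnecessary. Normalize each trace to baseline, count the pulse-locked peaks above your buffer swaps, and state that evoked spikes persist, without implying that their size is unchanged.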